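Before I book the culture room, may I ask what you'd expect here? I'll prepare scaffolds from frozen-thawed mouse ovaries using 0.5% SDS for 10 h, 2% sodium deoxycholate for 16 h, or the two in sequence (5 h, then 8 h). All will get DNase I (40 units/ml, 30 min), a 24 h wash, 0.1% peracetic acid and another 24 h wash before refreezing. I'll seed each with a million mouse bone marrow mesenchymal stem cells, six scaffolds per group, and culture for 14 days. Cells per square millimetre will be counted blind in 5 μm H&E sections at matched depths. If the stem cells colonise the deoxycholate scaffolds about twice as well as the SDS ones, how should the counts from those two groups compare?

My first thought is that H&E cannot distinguish a seeded nucleus from a leftover ovarian one. Native ovary has very roughly several thousand nuclei per square millimetre, while a repopulated scaffold might have hundreds, so a few percent surviving intact would matter. If the true counts were 400 and 200, a shared background of 20 would give a ratio of 1.9, and it would take 200 to reduce it to 1.5.

Is that much survival likely? A mouse ovary is only about 2 mm across, and detergent should diffuse the millimetre to its centre within a few hours. Freezing and thawing, 10 to 16 hours of detergent, DNase and two days of washing should leave very few recognisable nuclei. The short DNase step might leave some DNA, but fragments and haze would not be counted as cells. An unseeded section from each treatment would confirm this cheaply.

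I also wonder whether a million cells could saturate both scaffolds and hide the difference. They occupy roughly a couple of microlitres, comparable to the ovary itself, so the supply is generous. However, most will fail to attach or will stay near the surface, and inward migration over 14 days is unlikely to pack the interior. Entry and survival should remain limiting, so matched depths should preserve the difference.

I would book the room and expect roughly twice as many cells per square millimetre in the deoxycholate scaffolds as in the SDS ones, with both groups probably densest near the surface.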